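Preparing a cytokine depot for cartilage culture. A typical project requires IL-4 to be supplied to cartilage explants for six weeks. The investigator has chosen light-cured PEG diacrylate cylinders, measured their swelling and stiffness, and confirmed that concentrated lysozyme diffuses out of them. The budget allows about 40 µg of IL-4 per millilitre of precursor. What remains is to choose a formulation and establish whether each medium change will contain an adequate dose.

The order of preparation matters most. Cytokine present during photocuring at this dilution can be almost wholly lost, probably through radical damage or attachment to the polymer. Abundant lysozyme gives no warning, and carrier albumin cannot be assumed to protect.

Cylinders are therefore cast empty. Dissolve Irgacure 2959 at 0.5% w/v in PBS at 70 °C in darkness. After cooling, add 10% PEGDA (4 kDa) and 5% 3-sulfopropyl acrylate potassium salt, an anionic comonomer that retains cationic IL-4. Irradiate 100 µL portions at 365 nm for ten minutes without oxygen. Give each five days in 5 mL PBS at 37 °C, followed by sterilisation and three rinses. Load by immersion in 0.5 mL of 2 µg/mL IL-4 for 24 hours at 37 °C.

Collect release into 2 mL of serum-containing medium, exchanged at 2, 4 and 6 hours, daily through day five, and every two to five days thereafter. Expect output to decline over weeks. Soak concentration adjusts dose, while comonomer content adjusts duration. Performance alongside explants is untested, so verify late activity against fresh IL-4.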